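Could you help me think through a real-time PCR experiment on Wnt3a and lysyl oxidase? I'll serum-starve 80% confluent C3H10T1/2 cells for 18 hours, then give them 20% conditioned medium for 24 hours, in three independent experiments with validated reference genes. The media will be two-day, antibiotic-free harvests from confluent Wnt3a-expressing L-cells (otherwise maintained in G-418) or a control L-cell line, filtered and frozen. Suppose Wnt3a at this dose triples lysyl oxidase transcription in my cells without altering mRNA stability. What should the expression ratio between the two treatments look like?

Let's start with a threefold rise in transcription and ask what could change it on the way to the PCR. G-418 inhibits translation in nonresistant cells such as C3H10T1/2, so carrying it into only one arm would matter. But we collect without antibiotic, and whatever remains on the producer cells is diluted into fresh medium and then another fivefold. That should leave far too little to stress the recipients.

Next we follow the rest of the medium. Wnt3a is lipidated, so filters and tubes can adsorb it, and thawing can cost activity. The serum normally present in these harvests protects it, and our premise already says that the delivered dose works. That serum, along with secreted factors such as TGF-β, can also stimulate lysyl oxidase in starved cells. However, both arms get the same starvation and the same fraction of similarly spent, filtered and frozen medium. The two L-cell lines would have to differ substantially, even after dilution, to distort the ratio, and nothing here suggests that they do.

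Finally, we measure accumulated mRNA, which lags behind transcription. With decay unchanged, each half-life closes half of the remaining gap between onefold and threefold. At 24 hours, a 6-hour half-life gives us about 2.9-fold, and a 12-hour half-life gives 2.5-fold. We would need a half-life of a full day to fall to twofold. We aren't given the value in these cells, but the lag is more likely to trim the response than to hide it.

So we should expect a normalized Wnt3a-to-control ratio approaching three, roughly 2.5 to 3 unless the message is very long-lived. With efficient amplification, lysyl oxidase should cross threshold about 1.3 to 1.6 cycles earlier after reference correction. We can run the experiment as planned.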